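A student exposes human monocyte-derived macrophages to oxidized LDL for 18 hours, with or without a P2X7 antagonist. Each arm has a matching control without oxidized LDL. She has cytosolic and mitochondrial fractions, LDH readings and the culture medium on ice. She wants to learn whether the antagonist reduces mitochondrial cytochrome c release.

**Why might cytosol mislead her?**
Macrophages shed microvesicles that could remove released cytochrome c. If blocking P2X7 reduces loading, protected cells could retain more and look worse.

**What should she calculate?**
She should divide mitochondrial cytochrome c by a treatment-stable mitochondrial marker to obtain m, then compare 100 × (1 − m_treated/m_control) between arms, using each arm's own control.

**Would low LDH justify discarding the medium?**
No, because intact cells shed vesicles. Export rests on limited microglial evidence, so she should test it by removing cells at 800 × g and blotting the subsequent 10,000 × g pellet for cytochrome c.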